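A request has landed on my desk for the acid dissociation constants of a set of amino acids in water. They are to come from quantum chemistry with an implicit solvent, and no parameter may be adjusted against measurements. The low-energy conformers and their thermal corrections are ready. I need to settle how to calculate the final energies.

Such values come from proton transfer to identically computed water, giving hydronium: pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, 1 M). Electron density escapes the solvent cavity, and ordinary IEF-PCM/UAKS tends to predict high. I will use charge-compensated D-PCM in Gaussian 09: `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Errors should shrink by half a unit to one unit, but only with compensation on. I will not enlarge the basis. The evidence is narrow, so I will check known compounds.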